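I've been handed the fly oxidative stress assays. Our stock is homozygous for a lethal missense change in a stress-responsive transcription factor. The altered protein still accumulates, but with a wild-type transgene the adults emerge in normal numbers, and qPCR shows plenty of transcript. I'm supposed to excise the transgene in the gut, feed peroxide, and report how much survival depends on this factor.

Unexcised flies look like the obvious control, but normal emergence only tells me they have enough activity to develop. Their transcript might yield little working protein, with the mutant competing against it. If peroxide kills them too, I'll underestimate the factor's role.

I'll cross in an endogenous wild-type allele and use unexcised heterozygous carriers as my reference. I'll also blot gut protein and pilot heterozygotes and homozygotes, with and without excision, through the whole exposure. The rescued stock qualifies as a control only if its signaling, damage, and survival match the heterozygotes'.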